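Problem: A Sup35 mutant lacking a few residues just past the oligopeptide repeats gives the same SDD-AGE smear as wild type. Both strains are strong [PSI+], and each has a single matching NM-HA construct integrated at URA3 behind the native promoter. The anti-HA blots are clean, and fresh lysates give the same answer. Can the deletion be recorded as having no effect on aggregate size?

Both strains express NM-HA, a fragment that can cancel a real size difference despite its single copy, native promoter and matching deletion. Repeating the blot would simply repeat any masking. Run wild type and mutant without the construct, at equal Sup35 levels, probe with anti-Sup35, and judge the deletion from those lanes. If HA is needed, place it between the M and C domains of matching full-length Sup35, and confirm on one gel that this pair reproduces the untagged result. Until then, record "no detectable difference in the presence of NM-HA."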